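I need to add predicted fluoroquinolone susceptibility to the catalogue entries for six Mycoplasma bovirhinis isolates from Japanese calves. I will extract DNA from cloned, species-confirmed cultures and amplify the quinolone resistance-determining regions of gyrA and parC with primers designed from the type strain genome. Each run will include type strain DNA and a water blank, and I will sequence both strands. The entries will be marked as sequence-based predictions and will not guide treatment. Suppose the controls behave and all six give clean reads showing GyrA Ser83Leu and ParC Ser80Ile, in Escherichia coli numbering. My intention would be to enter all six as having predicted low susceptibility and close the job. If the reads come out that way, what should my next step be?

GyrA position 83 and ParC position 80 help fluoroquinolones bind their two target enzymes, and replacing these serines with bulky hydrophobic residues reduces susceptibility across many bacteria, including mycoplasmas. With both targets altered, I have a strong mechanistic basis for the prediction. A numbering slip is unlikely to mislead me, because the type strain sequence gives me a direct comparison at each codon.

Could six matching results come from contamination? Stray template in the reagents should appear in the water blank, and widespread carryover should also affect the type strain reaction or produce mixed peaks. The controls behave, and clean reads on both strands make miscalled bases very unlikely. Matching substitutions are also unsurprising, since drug selection repeatedly favours these sites and resistant lineages spread among calves. The isolates may be related, but that would not make any entry wrong.

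Cloning means that each culture may represent only one of several strains in a calf. That would matter if I were describing infections or estimating prevalence, but each entry describes the cloned, species-confirmed isolate that I sequenced. My amplicons also say nothing about gyrB, parE or efflux. Those gaps would weaken a prediction of full susceptibility from wild-type reads, whereas here additional resistance mechanisms would only push further in the direction I am already predicting.

What I cannot infer is the exact inhibitory concentration of any particular drug. Broth testing would supply that, at the cost of more mycoplasma culture, but the entries claim no such number. They are marked as sequence-based predictions and will not guide treatment, and I think measurement would be very unlikely to reverse them.

I am confident about the direction of the effect, though less so about its size, and direction is all the catalogue needs. I would enter all six as having predicted low fluoroquinolone susceptibility, give the two substitutions in E. coli numbering as the basis, and close the job.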